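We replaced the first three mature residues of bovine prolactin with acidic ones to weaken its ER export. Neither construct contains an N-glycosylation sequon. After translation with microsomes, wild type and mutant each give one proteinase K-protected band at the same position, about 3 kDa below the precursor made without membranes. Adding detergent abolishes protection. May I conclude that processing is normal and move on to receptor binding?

Yes. Acidic substitutions need extra care when they lie between the cleavage site and a closely following sequon. There they can prevent glycosylation despite normal cleavage, putting the mutant one glycan below wild type. Findings are mixed, so such constructs need checking with glycan-free standards and Endo H.

Your proteins have no sequon and thus no N-glycan to lose. Protection shows that both entered the microsomes, and their equal drop from the precursor indicates cleavage. Go ahead with the binding assay, normalizing to protected mature protein.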